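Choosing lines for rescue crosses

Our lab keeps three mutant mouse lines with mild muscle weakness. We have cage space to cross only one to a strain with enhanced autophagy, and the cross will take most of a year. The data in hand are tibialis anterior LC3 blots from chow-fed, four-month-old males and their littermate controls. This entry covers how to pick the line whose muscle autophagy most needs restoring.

Ranking lines by band intensity could select the wrong one, because abundant LC3-II can mean rapid production or slow disposal. Measure flux before breeding.

1. Test fed wild types first. Give intraperitoneal colchicine, 0.4 mg/kg, or vehicle at 0 and 24 hours, and collect muscle at 48. Blocking turnover usually raises LC3-II, but laboratories report mixed results, and an unresponsive assay can make a defective line look normal.
2. If accumulation is clear, run both treatments in every genotype on chow, since fasting is then unnecessary for basal flux. Size groups from the pilot's variance.
3. If accumulation is missing, or the rescue targets induced flux, add matching arms fasted during treatment to stimulate autophagy. Obtain explicit approval, provide water, monitor closely and pilot the shortest effective fast, because 48 hours can cost about 20% of body weight.
4. Hold the dose steady, since 0.6 mg/kg can be lethal.
5. Subtract mean normalized vehicle LC3-II from the colchicine mean, and test the genotype-by-colchicine interaction within each diet. Choose a line with reduced flux, remembering that a fasted deficit establishes only impaired induced flux.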